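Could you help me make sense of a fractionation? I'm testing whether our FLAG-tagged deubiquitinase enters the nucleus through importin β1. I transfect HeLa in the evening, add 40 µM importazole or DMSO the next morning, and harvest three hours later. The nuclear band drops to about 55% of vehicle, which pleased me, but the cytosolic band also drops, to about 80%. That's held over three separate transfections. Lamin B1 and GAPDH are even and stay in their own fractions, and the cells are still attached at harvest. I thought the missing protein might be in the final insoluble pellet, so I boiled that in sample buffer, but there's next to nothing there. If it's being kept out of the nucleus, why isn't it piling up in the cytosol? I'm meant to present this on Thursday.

My best bet is that you have less total protein after importazole. It can lower levels of transiently expressed proteins within three hours, so the cytosolic band can weaken even while import is blocked. This doesn't hold for every protein or setup, so check it in whole lysate.

The morning after transfection, expression is still climbing steeply. If 40 µM importazole slows transcription or translation, both fractions fall behind vehicle. Lamin B1 and GAPDH are too long-lived to show this. Treating at 36 to 48 hours or using a stable line may help.

The next possibility is that the excluded protein is degraded in the cytosol. Also, any pileup may be small to begin with. Loading equal micrograms overrepresents the nucleus, so compare equal cell equivalents.

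Before Thursday, run one transfection split across wells and lyse directly in SDS buffer. Take a sample at time zero, then at three hours with DMSO or importazole, each alone, with 50 µg/ml cycloheximide, or with 10 µM MG132. If vehicle rises from time zero, importazole lags, and cycloheximide erases the gap, it's synthesis. If the gap survives cycloheximide and MG132 closes it, it's degradation, and you can fractionate with MG132 present. If totals are equal, blot your fractionation washes for the missing protein.

Also fractionate cells expressing a non-nuclear FLAG protein from the same promoter, with and without drug. Its cytosolic loss estimates the general decline, which your nuclear loss must exceed. Blot its whole lysate too, since it may not track your protein.

Add coverslips for anti-FLAG staining if you can, since the nuclear to cytoplasmic ratio per cell depends much less on expression. If that is ambiguous, follow up with a short KPNB1 knockdown or mutate the candidate NLS.

On Thursday, show both fractions and their ratio for each replicate, since the ratio cancels a uniform drop in abundance. Yours falls to about 0.7 of vehicle, which you can fairly call consistent with importin β1 contributing to import, with the drop in total protein still under investigation.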